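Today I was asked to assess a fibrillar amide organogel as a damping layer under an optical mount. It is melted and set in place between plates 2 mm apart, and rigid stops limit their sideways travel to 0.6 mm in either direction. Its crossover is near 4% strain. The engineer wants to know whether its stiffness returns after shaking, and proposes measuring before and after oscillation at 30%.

I will use the proposed 30% test. Mild tests exaggerate healing when a gel later faces several hundred percent strain, as in spreading, which can probably break fibres that survive ordinary yielding. That would call for testing to about 700%. Here the gel sets in place, and the stops cap strain at 0.6/2, or 30%.

I will measure G′ in the linear range, apply 30%, and follow recovery over several cycles. My report will give percentages of the initial modulus, together with the strain and timings.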